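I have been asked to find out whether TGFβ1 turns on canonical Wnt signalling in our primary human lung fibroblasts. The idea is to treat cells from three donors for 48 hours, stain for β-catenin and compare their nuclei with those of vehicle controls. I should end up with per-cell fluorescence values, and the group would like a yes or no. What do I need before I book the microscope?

A nucleus can brighten simply because the whole cell has gained β-catenin. TGFβ does that in CCD-18Co intestinal fibroblasts, with canonical Wnt transcription staying off. Reports vary between labs, so I must check our lung cells. I need a whole-cell stain, secondary-only backgrounds and spare wells for RNA. For each donor, I'll compare background-corrected nuclear mean divided by background-corrected cytoplasmic mean against vehicle, and measure AXIN2. If positive controls work and neither measure rises, my answer is no detectable activation, however bright the nuclei. If AXIN2 rises, I'll confirm with TOP/FOP before saying yes.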